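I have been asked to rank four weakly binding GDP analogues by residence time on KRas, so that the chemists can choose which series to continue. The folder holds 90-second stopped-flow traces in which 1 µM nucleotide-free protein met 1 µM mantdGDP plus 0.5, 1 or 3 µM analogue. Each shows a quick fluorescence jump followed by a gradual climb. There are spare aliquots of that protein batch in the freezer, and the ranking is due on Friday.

Before ranking anything, I need a full 90-second trace of this batch with probe and no analogue, at the same concentrations and millimolar Mg²⁺. It is tempting to read the climb as analogue leaving, but nucleotide-free KRas can climb by itself, as though about a quarter of it must slowly convert before it can bind. An endpoint titration would miss that pool, because it binds eventually.

If conversion is slower than replacement, ignoring it should make my residence times too long and could blur the differences between compounds. That bias is predicted rather than measured, so I will compare fits with and without conversion.

First I will fit the control to one-step binding by numerical integration. Equimolar binding has a hyperbolic tail anyway, so a good double-exponential fit tells me nothing. I am looking for a rise beyond that tail.

Then I will write the model, with competent protein R, non-binding protein N, probe M and analogue C. The first line stays only if the control needs it.

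```
N <-> R        ka, kb
R + M <-> RM   kon,M, koff,M
R + C <-> RC   kon,C, koff,C
```

The protein starts at equilibrium, with f = ka/(ka + kb) as R. My initial guesses will be f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹, all free to move. I will fix koff,M near 10⁻⁴ s⁻¹, since these traces cannot determine it.

Next I will fit everything together to signal = offset + scale × [RM], sharing the protein and probe constants while each analogue gets its own two rates. One parameter set must describe every trace, including the control. Residence time is then 1/koff,C.

Wherever replacement and conversion have similar rates, I will confirm the off-rate by displacing prebound analogue with saturating probe. Any analogue that only slows binding, with no phase of its own, gets a Kd and no residence time.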